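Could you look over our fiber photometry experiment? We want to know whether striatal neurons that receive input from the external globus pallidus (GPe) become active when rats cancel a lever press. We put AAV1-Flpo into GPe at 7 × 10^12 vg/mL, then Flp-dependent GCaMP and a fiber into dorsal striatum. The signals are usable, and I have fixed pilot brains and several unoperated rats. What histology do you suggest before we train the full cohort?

A quick report would assign your signal to GPe recipients without excluding neurons that picked up AAV1 through their own axons in GPe. Assuming that the huge striatal output must dominate would be just as premature, since this preparation appears to label mostly recipients. Experience elsewhere is mixed, so test yours.

The fiber cannot separate those populations, but their locations can. GPe terminals concentrate in matrix, while GPe-projecting cells populate matrix and striosomes equally.

Give some spare rats 5% FluoroGold at your GPe site at least four days before perfusion. In others, label GPe axons and verify that the boutons contain VGAT rather than VGluT1 or VGluT2. Stain all brains for mu-opioid receptor, then count in striosomes and equal adjacent matrix areas, staying within the GCaMP virus's spread in the pilots.

For each rat, divide the matrix count by the total. If GCaMP cells resemble FluoroGold cells, near one half, suspect retrograde labeling. If they shift strongly toward the bouton pattern, train the cohort and call the signal's source putative GPe recipients.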